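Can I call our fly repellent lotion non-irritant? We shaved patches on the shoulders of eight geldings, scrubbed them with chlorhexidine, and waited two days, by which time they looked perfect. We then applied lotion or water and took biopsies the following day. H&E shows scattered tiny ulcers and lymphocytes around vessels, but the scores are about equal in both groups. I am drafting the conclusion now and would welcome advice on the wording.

Writing "non-irritant" would turn an inconclusive comparison into a safety claim. Your water patches are ulcerated too, and that damage could hide whatever the lotion does to the epidermis. A razor followed by antiseptic scrubbing can leave a horse with microscopic ulcers and perivascular inflammation for days. Looking perfect does not mean that the patches had healed.

For now, write: "Ulceration occurred at both lotion and control sites, consistent with preparation injury, and epidermal tolerance could not be determined."

To answer your question, repeat on gently clipped skin with minimal scrubbing. If you need a shave for sectioning, do it just before taking the punch. Handle all test patches identically, and add one that is prepared but receives nothing, plus a sample of untouched skin. Have the layers scored separately and blind, and blame the lotion only for damage beyond the preparation background in the same gelding.

Try a few pilot biopsies first. The evidence is limited, late shaving has not been validated, and it is unclear whether the razor or the scrub matters more.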